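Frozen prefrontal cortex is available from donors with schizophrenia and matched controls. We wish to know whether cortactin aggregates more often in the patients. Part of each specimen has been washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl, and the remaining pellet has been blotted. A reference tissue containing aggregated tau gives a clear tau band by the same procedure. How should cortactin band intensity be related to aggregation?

Cortactin binds F-actin, so write its total as T = S + B + A, for soluble, bound and aggregated protein. If washing retains fractions b and a of the last two pools, the pellet holds P = bB + aA. With equal recovery across groups, their difference is ΔP = bΔB + aΔA.

Mild washes leave actin, so b may be substantial. When B greatly exceeds A, halving B roughly halves P even if A rises. Reading aggregation from P requires b near zero with a still appreciable. The tau control addresses only the second condition.

To drive b down, work at 0–4 °C in 50 mM HEPES, pH 7.5, always keeping the pellet.

1. Lyse a 10% homogenate in 0.5% Triton X-100, spin for 20 minutes at 20,000 × g, resuspend and repeat.
2. Wash twice with 1.6 M sucrose containing 0.5% Triton. From this step onward, spin for 45 minutes at 130,000 × g.
3. Incubate for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin and wash without DNase.
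4. Wash twice with 0.5% sarkosyl.
5. Dissolve in 8 M urea with 1% SDS.

Most importantly, verify both conditions on pilot tissue. Intensify washing until actin is undetectable, but relax it if the known aggregate disappears. Expect some loss of real aggregates.

Blot each donor's homogenate, mild pellet and stringent pellet, and judge aggregation from the last. If its bands are too faint to quantify, score their presence blind and compare proportions.

Finally, if B converts into A, positive donors should have weaker mild bands while T stays constant. Test this with a point-biserial correlation, pooled and within each diagnosis. A negative value fits conversion without proving it. Evidence for such reversals is limited, and the role of actin binding is inferred.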